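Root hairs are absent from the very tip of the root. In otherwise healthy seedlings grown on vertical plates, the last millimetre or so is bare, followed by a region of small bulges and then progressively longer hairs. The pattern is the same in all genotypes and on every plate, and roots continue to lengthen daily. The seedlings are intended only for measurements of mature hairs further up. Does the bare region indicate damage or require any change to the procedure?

No, the bare tip is normal, and the procedure does not need to change. You are seeing the root's usual developmental sequence. Cells divide just behind the root cap, then elongate, and only begin to form hairs as that elongation ends. The small bulges are newly initiated hairs, and the progressively longer ones above them are older. A bare millimetre or so, consistent across genotypes on roots that keep growing, is what healthy seedlings should show.

The pattern matters only in deciding where to measure, since including hairs that are still growing will pull the average down.

1. Find where hair length stops increasing with distance from the tip, checking a few roots of each genotype. In young Arabidopsis seedlings this is usually a few millimetres back.
2. Choose a window within that plateau for every genotype, for example 4 to 6 mm from the tip. If root growth rates differ greatly, start the window where each root's hairs reach full length instead. Stay clear of the junction with the hypocotyl, where the dense hairs are a separate population.
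3. Photograph seedlings of the same age in place on the agar, because lifting them bends the hairs and an open plate dries them quickly. Keep the magnification fixed and include a scale image in each session.
4. Measure about 15 to 20 hairs on each of 10 to 15 roots per genotype, spread over at least three plates. Use a consistent rule, such as taking consecutive hairs that are in focus from base to tip, to avoid favouring long ones.
5. Average the hairs for each root before comparing genotypes, since hairs on one root are not independent replicates.

A convenient way to locate mature hairs of matching age is to dot each root tip's position on the back of the plate a day before imaging. Hairs beside that mark should have finished growing when you return.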